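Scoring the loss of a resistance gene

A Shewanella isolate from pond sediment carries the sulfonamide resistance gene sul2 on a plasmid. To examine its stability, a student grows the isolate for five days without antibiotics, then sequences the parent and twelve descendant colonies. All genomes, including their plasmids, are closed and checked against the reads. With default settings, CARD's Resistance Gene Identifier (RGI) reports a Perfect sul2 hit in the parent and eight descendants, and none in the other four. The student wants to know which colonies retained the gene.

Look first at how the parent's gene scored, because this shows whether the search can see the variant being followed. Here it is Perfect, meaning that the protein matches the database reference exactly.

Default RGI output can mislead when an isolate carries a variant whose substitutions put it below the gene's bitscore cutoff. Such a hit is classed as Loose and is not displayed. Surveys of unfamiliar isolates therefore need Loose hits, judged by identity and coverage, and a second tool. In this experiment, however, every colony descends from a parent whose copy is readily detected. Five days of growth is very unlikely to have changed that sequence, so a retained copy should score as the parent's does.

The default tables can be read as they stand. Score eight colonies as retaining sul2 and four as "not detected", giving the settings and the RGI and CARD versions. Then compare those four assemblies with the parent to establish whether they lost the whole plasmid or only the region containing the gene.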